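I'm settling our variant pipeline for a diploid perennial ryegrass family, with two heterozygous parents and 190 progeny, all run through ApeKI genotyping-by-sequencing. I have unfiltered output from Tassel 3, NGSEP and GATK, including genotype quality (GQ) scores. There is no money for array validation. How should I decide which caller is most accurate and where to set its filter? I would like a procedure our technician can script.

Most people would first set a high GQ cutoff and count Mendelian errors at segregating markers shared by the callers. That can produce a near tie while one file holds tens of times more spurious SNPs than another. Excess heterozygous calls mainly create false variants at monomorphic sites, which that comparison excludes, and even GQ ≥99 may not stop them.

Have your technician process each caller's full output separately.

1. Exclude unrelated and poorly sequenced plants, repetitive regions, and sites fixed for the alternative allele.
2. Apply a GQ cutoff, then keep sites called in at least about 80% of plants.
3. With n plants called at a site, compute observed heterozygosity as Ho = heterozygotes/n and minor allele frequency as MAF = minor allele copies/(2n).
4. Assign cross types from these values, since the parents' own calls may be absent or wrong.
   - For Ho <0.2, assign AA×AA and count every genotype containing the minor allele as an error. Expect the hidden differences here.
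   - For Ho 0.2–0.8 and MAF ≤0.37, assign AA×Aa and count minor-allele homozygotes and inconsistent parents.
   - For Ho 0.2–0.8 and MAF >0.37, assign Aa×Aa and count homozygous parents.
   - For Ho >0.8, assign AA×aa and count homozygous progeny and heterozygous parents.
5. Rerun across GQ cutoffs, because the scales are not interchangeable. Define yield as the calls in the two middle, mappable classes.
6. Plot AA×AA errors and mappable-site errors separately against yield, and AA×aa errors against that class's calls. Choose at matched yield, remembering that a bias toward heterozygotes flatters a caller on the last plot.
7. For mapping, retain sites with Ho near 0.4–0.6 and consistent parents.

Verify that Ho clusters around 0, 0.5 and 1, mappable MAF peaks around 0.25 and 0.5, and linkage groups correspond to the seven chromosomes.

Evidence on how particular callers rank is limited and dated, so rely on your own plots. These counts also cannot reveal false heterozygotes among progeny at mappable sites.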